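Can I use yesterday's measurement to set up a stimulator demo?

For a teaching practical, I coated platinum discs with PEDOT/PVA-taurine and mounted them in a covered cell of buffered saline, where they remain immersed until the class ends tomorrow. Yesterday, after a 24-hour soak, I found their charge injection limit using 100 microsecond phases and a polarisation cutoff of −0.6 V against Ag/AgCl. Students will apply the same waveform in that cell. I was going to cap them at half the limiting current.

Yes, yesterday's value is the right one to use.

An early measurement on this coating becomes misleading when the electrodes are later dried and sterilised with ethylene oxide, as happens on the way to surgery. The injection limit is then likely to drop, even if charge storage capacity seems intact, and it has to be measured again after rehydration. Your discs sit in the same saline from measurement to use. They undergo none of that processing, so you have no such loss to allow for and no need for a second baseline.

Work out the limiting current in the ordinary way, by multiplying the charge injection limit by the geometric disc area and dividing by the phase width. With the limit in microcoulombs per square centimetre, area in square centimetres and width in microseconds, the answer is in amperes. Halve it as planned, using the weakest disc if they all share one setting. Keep the pulses charge-balanced and the phases at 100 microseconds, since the limit depends on phase width, and run your practical.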